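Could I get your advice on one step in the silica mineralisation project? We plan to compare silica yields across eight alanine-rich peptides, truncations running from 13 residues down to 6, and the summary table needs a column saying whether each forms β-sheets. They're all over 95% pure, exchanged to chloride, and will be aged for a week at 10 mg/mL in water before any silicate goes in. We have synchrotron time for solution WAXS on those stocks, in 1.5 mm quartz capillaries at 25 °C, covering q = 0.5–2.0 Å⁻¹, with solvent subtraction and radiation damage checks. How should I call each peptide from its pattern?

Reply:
The usual call rests on a peak near 1.34 Å⁻¹, the 4.7 Å spacing between hydrogen-bonded strands, often with a partner near 10 Å. Your window covers both. Chloride exchange and high purity make crystalline contaminants unlikely, and your damage checks cover the beam. Equal mass concentration also gives each truncation roughly the same amount of backbone, so the short ones aren't inherently starved of signal.

Alanine changes the expected pattern, though. Its small side chains let sheets stack at about 5.3 Å, near 1.18 Å⁻¹, so a missing 10 Å peak means little. When those sheets pack in register, as in polyalanine crystals, the 4.7 Å reflection can become weak or vanish, with the strongest line appearing around 4.35 Å, near 1.44 Å⁻¹, and another around 3.7 Å, near 1.70 Å⁻¹. Truncation could change the stacking while leaving the sheets intact. Requiring 4.7 Å could therefore give you a false length trend, rejecting the best-ordered members of the series.

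Could packed helices mimic that pattern? They can contribute near 4.4 Å, so I wouldn't trust that line alone. They should also give a strong packing peak around 7.5 Å, near 0.84 Å⁻¹, and are unlikely in peptides this short. The remaining limitation is sensitivity: at one percent peptide, a small or poorly ordered sheet population can disappear into the water background, so a blank pattern cannot prove absence.

I would enter “β-sheet” for either a distinct peak near 1.34 Å⁻¹ or the pair near 1.18 and 1.44 Å⁻¹, with 1.70 Å⁻¹ as support. Enter “not detected” for featureless curves or broad halos, and “unassigned” for other sharp patterns. Resuspend each aged stock just before loading, so that settled aggregates get sampled. I'm confident in positive calls made this way, and less so that the negatives are entirely free of sheets.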